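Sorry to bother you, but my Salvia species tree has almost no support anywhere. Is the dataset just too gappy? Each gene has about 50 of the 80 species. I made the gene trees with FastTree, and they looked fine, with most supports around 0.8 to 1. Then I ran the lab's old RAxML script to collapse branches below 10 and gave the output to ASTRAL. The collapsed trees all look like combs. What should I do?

The collapsing step is almost certainly the problem, and 50 of 80 species per gene is normally fine. FastTree reports support from 0 to 1, while your RAxML script expects 0 to 100. Every branch was therefore below 10 and got collapsed, leaving ASTRAL almost nothing to work with.

- Go back to the original FastTree trees and run ASTRAL on them uncollapsed. If support returns, you have confirmed the cause.
- To collapse only the weakest branches, use 0.1 as the cutoff. Try one tree first, in case the script reads supports as whole numbers, or use Newick Utilities: `nw_ed genes.tre 'i & b<0.1' o > collapsed.tre`.
- Open a few of the new trees before rerunning ASTRAL. With supports like yours, most branches should survive.

FastTree's default supports are SH-like local values, so 0.1 isn't strictly equivalent to 10% bootstrap. Try 0.5 too and check that the main clades hold. For publication, I'd rebuild the gene trees in IQ-TREE with 1,000 ultrafast bootstraps and use weighted ASTRAL, which needs no collapsing.

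A few short branches may stay weak, which is common in rapidly radiating groups like Salvia. If one species wanders between runs, check how many genes it actually appears in.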